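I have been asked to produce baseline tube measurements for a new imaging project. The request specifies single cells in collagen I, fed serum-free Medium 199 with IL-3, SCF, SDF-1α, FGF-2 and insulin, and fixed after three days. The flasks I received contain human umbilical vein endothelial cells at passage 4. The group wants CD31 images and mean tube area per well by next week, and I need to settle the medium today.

Before ordering anything, I should consider whether five factors are enough. They fall short with human dermal lymphatic endothelial cells, which in serum-free gels mostly make cords that appear to fall apart. For those cells I would add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin from the first feed, to get open, branched tubes in 48–72 hours without VEGF-C or phorbol ester.

My cells come from umbilical vein, however. They are blood endothelial cells, the kind this medium was developed for, so I will follow the request as written. Extra drugs would alter the baseline and could conceal responses the group might later want to examine.

1. I will make up Medium 199 with insulin-containing Reduced Serum Supplement II, using 40 ng/mL for each of IL-3, SCF and SDF-1α and 50 ng/mL for FGF-2. I will warm it before harvesting.
2. I will dissociate the cells thoroughly and mix them into cold, neutralized collagen I, for final concentrations of 2 million cells/mL and 2.5 mg/mL collagen. Even mixing matters because clumps would distort the area measurement.
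3. I will dispense replicate gels, give them 30 minutes in the incubator to polymerize, and cover them with medium promptly.
4. At 48 hours I will check their appearance and refresh the same medium. By then I expect lumens to be opening and neighboring cells to be connecting.
5. At 72 hours I will fix the gels, stain for CD31 and collect confocal stacks, viewing them side-on as my routine check that the structures are hollow.
6. I will trace tubes at stage positions decided before looking at the cultures, average the fields within each well, and hand over those values with the images.

The standard five-factor medium is all I need to prepare today.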